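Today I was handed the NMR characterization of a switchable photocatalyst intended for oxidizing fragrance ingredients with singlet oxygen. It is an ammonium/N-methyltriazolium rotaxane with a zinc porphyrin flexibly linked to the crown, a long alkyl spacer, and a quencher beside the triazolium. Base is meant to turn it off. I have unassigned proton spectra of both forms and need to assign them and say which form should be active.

These spectra arise from averages over rapidly interconverting shapes, so each shift reflects what lies nearby in space. My dication probably curls up, placing the porphyrin over the bare triazolium. Moving the crown there should loosen that contact. I will therefore seek the deprotonated N–CH₃ about 0.6 ppm downfield, although simple shuttles would send me upfield.

I will first locate the ring using the triazolium C–H (about +1.5 ppm), its neighboring methylene (+0.7 ppm) and the ammonium's flanking methylenes (−1.2 ppm). An upfield methyl change in a porphyrin-free version would then implicate the pendant, and remote changes of 0.1–0.4 ppm in my catalyst would support curling.

The same contact puts the porphyrin near the quencher before I add base. Base might therefore turn this catalyst on. For distances, I will need repeated conformer searches of both forms, with populations based on DFT energies plus thermal and solvation corrections.

This picture depends heavily on computation, so I will measure singlet oxygen production in both states before calling either one active.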